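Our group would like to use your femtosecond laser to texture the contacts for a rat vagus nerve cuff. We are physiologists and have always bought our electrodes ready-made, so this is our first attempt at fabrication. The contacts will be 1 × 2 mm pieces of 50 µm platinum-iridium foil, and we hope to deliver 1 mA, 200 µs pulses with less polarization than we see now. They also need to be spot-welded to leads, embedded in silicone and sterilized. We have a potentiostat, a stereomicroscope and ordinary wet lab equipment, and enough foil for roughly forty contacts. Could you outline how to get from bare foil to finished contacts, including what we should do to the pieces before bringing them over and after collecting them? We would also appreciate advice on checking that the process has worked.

I would cut and weld first, then texture, clean, embed and sterilize, so the fragile texture gets minimal handling. Your pulses deliver 0.2 µC, or 10 µC/cm² on a fully exposed face. That is modest even for smooth platinum-iridium. Texturing should reduce polarization, but will barely change the voltage drop across tissue.

Allow about twelve pieces for laser trials, six for welding practice, four as smooth controls and eighteen for cuffs.

- Before coming, deburr the pieces, weld leads to the backs and tug-test them. Sonicate for five minutes each in detergent, deionized water and isopropanol. Bring them flat and labeled, with a drawing of the exposed area.
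- At the laser, we should try about four settings, keeping the texture around 10 µm deep or less to limit warping and perforation. Tell us the cuff diameter, as tight curves are best formed beforehand. Ideally, we should then clear loose particles with a CO₂-snow jet, which removes less texture than sonication.
- After collection, rinse gently in water, then isopropanol. Avoid sonicating from now on, as even a minute can break off texture and lower charge storage while the surface still looks intact. Without a snow jet, shed loose particles by running the voltammetry below until stable, then rinse. Handle only the edges.
- Embed in implant-grade silicone, covering the welds and edges. Uncured silicone wicks into the texture and is almost impossible to remove, so leave a smooth border and mask the face, for example with water-soluble polyvinyl alcohol. Practice on a spare.
- Cure fully, wash off the mask and autoclave at 121 °C for 30 minutes. Use ethylene oxide with full aeration if the leads cannot take heat.

Under the stereomicroscope, look for an evenly dark, matte surface without pinholes. Then measure impedance and cyclic voltammograms in phosphate-buffered saline (−0.6 to +0.8 V versus Ag/AgCl, 50 mV/s). Expect several times the controls' charge storage and lower impedance at low frequencies. Prewet with alcohol and rinse, since trapped air mimics failure.

Finally, apply your pulses, biphasic and charge-balanced, and watch on an oscilloscope. The ramp after the initial resistive step should be clearly smaller than on the controls. Repeat after embedding and sterilization. If embedding spoils performance, switch to sandwiching contacts between cured silicone sheets with precut windows.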